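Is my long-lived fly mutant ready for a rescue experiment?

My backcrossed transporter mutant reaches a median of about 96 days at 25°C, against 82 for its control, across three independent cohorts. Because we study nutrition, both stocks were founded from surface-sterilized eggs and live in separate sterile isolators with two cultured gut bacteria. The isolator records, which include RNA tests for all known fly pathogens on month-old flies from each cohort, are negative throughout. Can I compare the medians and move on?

**Best answer:** Comparing backcrossed stocks over several cohorts is standard, and its weakness is that a virus living in one stock follows that genotype through every repeat. When a control silently carries Nora virus, an ordinary mutant can appear to live a third longer or more. That is a concern with untested stocks, especially if the control median is near 50 days or the gut bacteria were supplied through feces from unscreened donors.

Your isolator history removes that concern. Sterilizing the eggs interrupted fecal transmission, and cultured bacteria offered no route back. Most decisively, aged flies from the measured cohorts tested negative, which addresses both reinfection and agents carried inside the egg, such as sigma virus. An 82-day control is also what healthy flies can achieve. Another round of cleaning would add nothing.

Go ahead and run an ANOVA on the cohort medians, correcting for multiple comparisons if you make several. Report the roughly 17% extension with its confidence interval. If the analysis supports it, restore the transporter and see whether lifespan returns to the control value.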